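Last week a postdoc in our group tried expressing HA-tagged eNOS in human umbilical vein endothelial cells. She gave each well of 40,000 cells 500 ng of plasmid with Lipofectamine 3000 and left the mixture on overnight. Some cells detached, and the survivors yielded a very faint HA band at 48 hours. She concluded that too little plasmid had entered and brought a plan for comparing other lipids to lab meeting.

Screening lipids addresses entry, but DNA that does enter probably sets off cGAS–STING signaling, which curbs its own expression. The most useful change is a day of treatment with MRT67307 to block the downstream kinases TBK1 and IKKε. In aortic endothelium, that is worth about four to five times the protein.

She can keep her usual growth medium and should drop to 100 ng per well, equivalent to 2.5 µg per million cells, with 0.2 µL P3000 and 0.75 µL Lipofectamine 3000. MRT67307 goes in at 5 µM right before the complexes.

Overnight exposure likely explains the detachment, and the drug will not prevent it. She should rinse by 4 hours and **refeed with 5 µM MRT67307**, as omitting this second dose forfeits the improvement. A wash at 24 hours then leaves one drug-free day before lysis. Adding BX795 as well would lower expression.

Because the supporting data are modest and her cell type differs, she should first blot a 0–5 µM series at 100 and 200 ng, watching cell health. Empty-vector controls need matching treatment.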